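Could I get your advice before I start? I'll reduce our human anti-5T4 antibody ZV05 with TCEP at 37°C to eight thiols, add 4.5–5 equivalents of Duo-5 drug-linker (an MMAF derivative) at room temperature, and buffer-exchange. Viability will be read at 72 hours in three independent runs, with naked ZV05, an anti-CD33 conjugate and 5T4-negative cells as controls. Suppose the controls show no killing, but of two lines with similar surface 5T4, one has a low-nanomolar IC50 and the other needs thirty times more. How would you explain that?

Eight thiols means you have opened all four interchain disulfides, so could the conjugate have lost affinity? Those cysteines lie far from the antigen-binding loops, and noncovalent contacts keep the chains together. Besides, both lines receive the same conjugate, and low-nanomolar killing with clean controls shows that it still targets 5T4. That won't explain a thirtyfold gap.

I would look at what happens after binding. The resistant line may internalize 5T4 slowly, recycle it, or release and export the payload from lysosomes inefficiently. It may also divide too slowly for a tubulin inhibitor to act fully within 72 hours. Compare uptake, lysosomal delivery, doubling times and sensitivity to a permeable free auristatin.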